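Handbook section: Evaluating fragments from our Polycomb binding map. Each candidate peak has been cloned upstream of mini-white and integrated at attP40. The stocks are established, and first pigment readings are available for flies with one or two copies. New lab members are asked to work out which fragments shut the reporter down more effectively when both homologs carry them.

All these stocks share a defined landing site, so we can measure what a second reporter copy does there without any fragment. This matters more than anything else below. Mini-white can rise far beyond twofold in homozygotes, and a candidate that doubles may therefore have substantial pairing-sensitive silencing (PSS).

1. Put the identical vector, minus the fragment, into attP40. The rise varies with position and has been characterized only thinly, so a borrowed value will not do.
2. Collect heterozygotes and homozygotes of the candidate and empty lines. Match age and sex, because both affect eye color.
3. Extract 30 to 50 heads per sample, with replicates. Pale genotypes need this much material, and readings near background give imprecise scores.
4. Divide empty-line pigment by candidate pigment for each zygosity. This repression index is above 1 for repression and below 1 for activation.
5. Calculate PSS score = (candidate heterozygote / candidate homozygote) / (empty heterozygote / empty homozygote). This removes the reporter's own response to homozygosity. Carry through the uncertainty of all four readings, and call PSS only when the score is clearly above 1.
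6. Record all four readings and both indices, since either zygosity can move the score.
7. Cross both lines into a Polycomb mutant background. Only the candidate should darken if its silencing depends on Polycomb. Include transgene homozygotes, because heterozygotes may not respond.
8. Repeat at several sites, each with an empty line, before generalizing. A working element can show no PSS at a particular site.

Until the empty line is measured, list the pigment values and mark PSS as undetermined, although paler homozygotes count as qualitative evidence. Do not score random insertions, which have no control at the same position. These results concern the adult eye reporter and do not establish a peak's native function.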